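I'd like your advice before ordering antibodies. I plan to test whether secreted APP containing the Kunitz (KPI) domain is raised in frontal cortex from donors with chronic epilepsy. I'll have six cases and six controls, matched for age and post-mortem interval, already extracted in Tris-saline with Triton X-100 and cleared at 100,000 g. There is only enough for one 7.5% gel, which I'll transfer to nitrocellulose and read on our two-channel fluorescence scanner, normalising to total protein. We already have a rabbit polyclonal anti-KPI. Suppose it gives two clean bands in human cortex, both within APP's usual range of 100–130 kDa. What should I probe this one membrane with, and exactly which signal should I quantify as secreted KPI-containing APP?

Begin with what is in your tubes. Triton dissolves membranes, so the 100,000 g supernatant contains full-length APP as well as secreted APP. Clearing it has not made it a secreted fraction.

Now consider the two bands. It is tempting to call the upper one full-length and the lower one secreted, but they could equally be mature and immature full-length protein. Shedding removes roughly as much apparent mass as maturation adds, so secreted KPI-containing APP can run on top of the immature form. The polyclonal might also recognise the Kunitz domain of APLP2.

That matters because epileptic cortex may differ from control cortex in more than secretion. Reactive astrocytes express KPI-containing APP, so gliosis could strengthen either band without any extra shedding. Matching for age and post-mortem interval deals reasonably with ageing and degradation, and total protein deals with loading, but neither separates these molecules.

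Would an antibody to the cytoplasmic tail help? It would show where full-length APP lies, but could not exclude secreted protein underneath, and subtracting signals from different antibodies is unreliable. An ordinary ectodomain antibody, including 6E10, sees both forms.

What distinguishes the secreted molecule is its newly cut end. An antibody requiring the alpha-secretase-generated terminus should ignore full-length APP and APLP2. It will also see secreted APP695, but that lacks the KPI insert and runs faster, so a 7.5% gel has a fair chance of separating them. The antibody then establishes cleavage, while mobility, supported by anti-KPI, identifies the isoform.

I would order a mouse cleavage-specific anti-sAPPα, such as 2B3, and use it alongside your rabbit anti-KPI in separate channels. Quantify the sAPPα-channel signal in the slower band that aligns with KPI staining, normalised to total protein, and report it as KPI-containing sAPPα, since sAPPβ goes unmeasured. As your one check, run recombinant sAPPα695 and sAPPα751 in spare lanes of a fifteen-well gel to confirm separation and band assignment. I am confident that the KPI signal alone cannot answer your question, and moderately confident that these isoforms will resolve well enough to quantify.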